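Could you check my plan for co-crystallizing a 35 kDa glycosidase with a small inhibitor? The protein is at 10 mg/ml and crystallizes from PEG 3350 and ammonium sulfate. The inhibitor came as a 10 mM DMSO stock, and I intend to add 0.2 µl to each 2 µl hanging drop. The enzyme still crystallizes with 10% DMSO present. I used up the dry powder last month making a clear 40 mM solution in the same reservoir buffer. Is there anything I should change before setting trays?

Most people would pipette the DMSO stock straight into the drop, and here that is right. A different stock solvent becomes worthwhile when a hydrophobic compound dissolves in DMSO but precipitates on dilution into PEG and salt, preventing crystal growth. Yours dissolves in the reservoir buffer at 40 mM, while your drop will hold only 10 × 0.2/2.2, or about 0.9 mM. Set the trays as planned, include a few drops with DMSO but no inhibitor, and confirm binding with an omit map.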